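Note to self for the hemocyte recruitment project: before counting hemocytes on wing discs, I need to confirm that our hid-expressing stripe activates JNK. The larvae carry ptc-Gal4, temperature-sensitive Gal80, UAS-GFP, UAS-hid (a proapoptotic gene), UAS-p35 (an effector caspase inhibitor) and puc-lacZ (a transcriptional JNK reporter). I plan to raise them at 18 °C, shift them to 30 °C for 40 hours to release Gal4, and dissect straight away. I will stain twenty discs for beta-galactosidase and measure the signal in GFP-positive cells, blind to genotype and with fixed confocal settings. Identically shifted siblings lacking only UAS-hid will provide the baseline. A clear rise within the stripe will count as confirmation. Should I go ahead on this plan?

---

The first thing to settle is whether p35 removes the signal you want to see. If JNK activation required effector caspases, it would. From what is known of fly apoptosis, however, Hid antagonizes Diap1 and frees the initiator caspase Dronc, which p35 does not inhibit and which can drive JNK. Your cells should therefore persist while signaling, giving beta-galactosidase time to accumulate.

The reporter deserves a look too, because the usual puc-lacZ is an insertion that disrupts puckered, a phosphatase that restrains JNK. It therefore sensitizes the pathway it reports. But the siblings carry it as well, so it could enlarge a Hid response without creating a difference in the absence of one. You are asking whether the stripe in these larvae activates JNK, and that inference holds.

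Warming to 30 °C could stress the tissue, and Gal4, GFP or p35 could have effects of their own, but the baseline shares all of these. It also shares normal puc expression in the stalk and peripodial cells. Having one fewer UAS transgene might leave slightly more Gal4 for GFP in controls, yet GFP only defines your region, and lacZ is not under UAS control. That is an unlikely source of a clear rise.

Could the timing hide the response? Gal80 takes some hours to lose its hold, but forty hours should leave ample time for signaling and reporter synthesis, and immediate dissection gives repression no chance to return. Beta-galactosidase is stable, so it records activity over the induction period, which is sufficient for your purpose.

Finally, these undead cells can widen the stripe and activate JNK in their neighbors. That would undermine a comparison with adjacent tissue, but you are comparing signal in GFP-positive cells with the equivalent cells in separate animals, blind and at fixed settings. Twenty discs should be plenty for what is usually a strong response.

Go ahead as written. I think a clear rise is very likely, and you can take it as confirmation and move on to counting hemocytes.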